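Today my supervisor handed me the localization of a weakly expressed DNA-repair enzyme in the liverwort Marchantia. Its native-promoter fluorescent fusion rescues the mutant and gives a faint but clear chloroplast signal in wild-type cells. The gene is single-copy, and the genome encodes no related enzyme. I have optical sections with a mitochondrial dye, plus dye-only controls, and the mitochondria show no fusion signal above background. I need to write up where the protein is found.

Would another genetic background tell me more? That matters when an abundant, redundant paralog might keep a scarce protein undetectable in one compartment. This gene has no paralog, so there is none to remove, and ordinary wild-type imaging is appropriate. I will set thresholds from the dye-only controls, confirm overlap with chlorophyll in individual sections, and count positive cells in each preparation. Then I will report that the functional fusion localizes to chloroplasts under its own promoter, with no mitochondrial signal detected under these imaging conditions.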